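A mouse T cell showing little surface receptor can slip straight into the gate for innate lymphoid cells. Both carry the Rorc lineage reporter, and T cells are so abundant that the strays can dominate the count. It takes another marker, CD5, to expose them.

CD115 causes similar trouble in the resting mouse abdominal cavity. It is read as a macrophage badge, but apparent dendritic cells wear it too, swelling the macrophage total until a RELMα stain divides them. Both rules gather two populations under one name.

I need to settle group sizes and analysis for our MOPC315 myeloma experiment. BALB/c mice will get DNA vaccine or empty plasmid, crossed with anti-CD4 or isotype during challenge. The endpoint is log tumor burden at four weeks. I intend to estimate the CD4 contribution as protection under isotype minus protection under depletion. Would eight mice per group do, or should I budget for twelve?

That subtraction assumes that everything selected by one marker is one kind of cell. Where the marker is shared, the second population's behaviour gets booked to the first. My counterpart to the stray T cells and dendritic cells would be the myeloma. If antibody suppresses it, lost immunity could be hidden, and twelve mice would just give a more precise wrong answer. Unlike the cytometrists, I can't repair this with another gate, because the killing would already have happened. Nor will subtraction reliably fix it, since direct killing changes the burden that immunity faces.

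The depleting antibody may well hit this tumor. MOPC315 reportedly expresses CD4 and is slowed by anti-CD4, although evidence is sparse and regulatory T cell removal could also explain the slowing. Before fixing numbers, I'll stain our stock and tumor from untreated mice with the depleting clone, gating out host lymphocytes. If both are negative, I'll size the four groups from our usual variance. If either is positive, I'll budget for a pilot transferring negatively selected immune T cells, with and without the CD4 subset, into naive mice.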